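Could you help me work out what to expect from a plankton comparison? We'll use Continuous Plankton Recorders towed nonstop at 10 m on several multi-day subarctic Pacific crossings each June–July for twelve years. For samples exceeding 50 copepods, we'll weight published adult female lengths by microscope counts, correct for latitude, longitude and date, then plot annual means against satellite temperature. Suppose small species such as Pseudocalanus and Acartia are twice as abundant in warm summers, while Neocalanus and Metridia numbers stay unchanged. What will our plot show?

I'm calculating an abundance-weighted mean of fixed species lengths, so it moves only when the mix of species changes. If I take rough lengths of 1.2 mm for the small group and 5 mm for the large, equal counts give 3.1 mm. Doubling the small group gives about 2.5 mm, even though no large copepods have disappeared.

Could the recorder hide that? Its roughly 270 μm mesh loses many small copepods, but if it retains a similar fraction each year, twice as many in the water still means about twice as many on the silk. Retention would have to halve in warm summers to erase the signal, which is a lot to ask of modest shifts in body size or stage.

I also wonder about vertical migration, since Metridia reaches 10 m mainly at night. However, nonstop multi-day tows sample both day and night, and the fixed season keeps their proportions similar. That should add scatter among samples without a substantial bias between warm and cool years.

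So I expect your plot to slope downward, with lower mean copepod length in warmer summers. The drop would be roughly 20% in my example, with the actual size depending on the starting mix. I'd describe it as a shift in community composition caused by more small copepods, and plot the two groups' abundances alongside it, since the index alone cannot show whether large species declined or individuals shrank.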